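Antibody users naturally assume that a reagent sold against the kinase Akt's target motif sees only complete motifs. It also binds partial ones, so listing only perfect matches misses real sites, and a blot band can outlast mutation of the sole listed site.

In metabolite mass spectrometry, a default intensity cutoff can keep a compound's main ion yet delete the faint companions needed to infer its mass. Both rules describe the ideal positive and exclude real ones that fall short.

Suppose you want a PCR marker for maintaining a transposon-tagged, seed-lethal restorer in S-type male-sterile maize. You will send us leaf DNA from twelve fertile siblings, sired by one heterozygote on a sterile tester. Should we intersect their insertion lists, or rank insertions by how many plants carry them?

We recommend ranking. Intersection demands perfection, so one unusual case defeats it. Your best marker, the causal insertion, would vanish like the partial motif, possibly leaving a neighbour that can recombine away. Unlike the faint ion, however, it may truly be missing from a sample, and greater sensitivity won't help.

Mutations at many loci restore this maize, and only restored pollen functions, so a fertile sibling can carry a new restorer instead of yours. Start by keeping insertions found in at least ten of twelve. Confirm absences by PCR, then cross each noncarrier with a known heterozygote in S cytoplasm. Normal kernels indicate a different restorer, while about half defective kernels count against the marker.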